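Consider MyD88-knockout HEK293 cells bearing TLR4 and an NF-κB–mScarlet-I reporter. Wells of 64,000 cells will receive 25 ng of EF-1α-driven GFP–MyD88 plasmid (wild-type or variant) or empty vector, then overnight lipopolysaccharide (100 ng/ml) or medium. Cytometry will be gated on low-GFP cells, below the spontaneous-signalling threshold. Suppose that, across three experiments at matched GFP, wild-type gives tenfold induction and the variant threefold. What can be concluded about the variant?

A transfected cell accumulates GFP–MyD88 over many hours. If it makes too much, the adaptor assembles spontaneously and the cell turns red without a stimulus. A dim cell instead stays largely quiet until lipopolysaccharide engages TLR4, then accumulates stable mScarlet-I overnight. Harvesting is too brief to change that record appreciably, and the tenfold wild-type response shows that the receptor pathway is functional.

Even dim cells might hold more MyD88 than a normal cell does. To undermine the comparison, the excess would have to bypass the receptor or saturate the reporter. Gating below spontaneous signalling, strong induction and a clear separation between constructs all argue against that. Matching GFP also gives both proteins approximately the same abundance. Expression level could influence the size of the defect, but it is unlikely to have created it.

A second possibility is that the variant assembles more readily and signals during the wait, shrinking its fold induction by raising the denominator. Its unstimulated signal would need to be roughly 3.3 times that of wild type to explain the whole difference. A gate below the spontaneous threshold for both constructs excludes this, and the medium-only wells already provide the confirmation.

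The variant is therefore partially impaired in relaying TLR4 stimulation to NF-κB at matched protein levels. It retains activity, giving about 30% of the wild-type fold induction, or about 22% of the increase above a common baseline. Those figures describe accumulated reporter output in these cells. They do not identify the defective step, such as receptor recruitment, self-assembly or IRAK binding, or establish the size of the defect at native expression in immune cells.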